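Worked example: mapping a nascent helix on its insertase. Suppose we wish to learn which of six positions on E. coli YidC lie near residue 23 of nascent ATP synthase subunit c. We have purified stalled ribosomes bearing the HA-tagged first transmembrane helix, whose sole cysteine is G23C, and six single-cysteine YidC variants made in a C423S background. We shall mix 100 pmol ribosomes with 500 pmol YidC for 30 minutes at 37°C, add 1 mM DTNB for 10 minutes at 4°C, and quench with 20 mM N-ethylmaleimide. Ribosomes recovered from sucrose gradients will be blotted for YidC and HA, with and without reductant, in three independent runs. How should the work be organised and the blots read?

I start by asking what else DTNB could join. YidC could dimerise or attach to a cysteine on a ribosomal protein, and either product would give a shifted, reducible YidC band. Neither would carry HA, though. The nascent chain has only one cysteine, as does each YidC variant, so a disulfide joining them must link residue 23 to the chosen position. To fool me, unrelated YidC and HA adducts would have to comigrate and vary together across the variants, which is unlikely.

Could a blank lane simply mean that a variant binds poorly? That would matter if binding fell severalfold, but the reduced samples show how much YidC travelled with the ribosomes, so I can check it directly.

I would process all six variants side by side in each run, using one ribosome preparation and removing any reductant beforehand. After quenching and gradient recovery, I would load equal ribosome amounts, with and without reductant, on neutral-pH gels to preserve peptidyl-tRNA. Cysteine-free C423S YidC makes a useful background lane, although the assignment does not depend on it.

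I would score a band as a crosslink when it contains both HA and YidC, runs at roughly 90 kDa with tRNA attached, and disappears on reduction. I would compare its share of the HA signal across variants, checking YidC recovery. Positions that reproducibly give this band lie within disulfide reach of residue 23, at least transiently, while negative positions are either farther away or poorly oriented or reactive. The plan is sound as it stands.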